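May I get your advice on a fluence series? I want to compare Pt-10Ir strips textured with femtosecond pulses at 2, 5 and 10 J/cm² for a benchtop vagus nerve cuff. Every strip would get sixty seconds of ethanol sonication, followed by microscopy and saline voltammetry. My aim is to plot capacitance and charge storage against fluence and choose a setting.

Change the wash to CO₂ snow for the whole series. Giving every strip the same bath does not ensure that it affects them equally. Near 10 J/cm², those sixty seconds fracture the texture and release pieces reaching about 10 µm, whereas near 2 J/cm² the main features stay put. All the strips will look textured, so your plot could pass off a cleaning effect as a fluence effect.

Include the lowest setting in the change. Sonication leaves less capacitance than snow there too, for reasons nobody has yet pinned down.

Aim the nozzle about 30° from the stage surface. Write each strip in blocks, pausing the laser to spray each finished block. Then do your microscopy and voltammetry with fixed settings.

Expect visible loose nanoparticles to go, short-term shape stability to roughly match sonication, and charge storage generally to exceed it. At your top fluence, snow still chips off pieces up to about 4 µm, so state the cleaning method on the plot. Pick your setting from the snow-cleaned strips.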